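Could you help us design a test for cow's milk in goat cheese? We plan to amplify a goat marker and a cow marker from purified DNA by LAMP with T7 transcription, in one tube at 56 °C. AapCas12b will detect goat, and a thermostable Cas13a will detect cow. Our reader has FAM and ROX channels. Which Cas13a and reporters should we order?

Your two enzymes will each have access to both reporters. Whenever detectors share a mixture, a colour identifies a target only if the other detector cannot produce it. An enzyme can be strict about what activates it and much less strict about what it then cuts.

Activated AapCas12b, usually treated as a DNA cutter, can also cleave RNA reporters, including the mixed-base one favoured by TccCas13a. Goat DNA could therefore light the cow channel, and you would call an honest cheese adulterated. Some labs use this pair without reported interference, so check before ordering in bulk.

Run the complete mixture, with TccCas13a and its reporter, on abundant goat target alone, beside a no-target reaction. If the RNA channel stays at baseline, TccCas13a can report cow. If it rises, and still does with Cas13a omitted, TccCas13a is suitable only for an internal control. Detect cow with HheCas13a and 1 µM poly(U) reporter, which AapCas12b spares, and give AapCas12b 4 µM poly(T) DNA reporter. HheCas13a does not always work in one pot, so screen primers and guides and confirm a usable signal before committing.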